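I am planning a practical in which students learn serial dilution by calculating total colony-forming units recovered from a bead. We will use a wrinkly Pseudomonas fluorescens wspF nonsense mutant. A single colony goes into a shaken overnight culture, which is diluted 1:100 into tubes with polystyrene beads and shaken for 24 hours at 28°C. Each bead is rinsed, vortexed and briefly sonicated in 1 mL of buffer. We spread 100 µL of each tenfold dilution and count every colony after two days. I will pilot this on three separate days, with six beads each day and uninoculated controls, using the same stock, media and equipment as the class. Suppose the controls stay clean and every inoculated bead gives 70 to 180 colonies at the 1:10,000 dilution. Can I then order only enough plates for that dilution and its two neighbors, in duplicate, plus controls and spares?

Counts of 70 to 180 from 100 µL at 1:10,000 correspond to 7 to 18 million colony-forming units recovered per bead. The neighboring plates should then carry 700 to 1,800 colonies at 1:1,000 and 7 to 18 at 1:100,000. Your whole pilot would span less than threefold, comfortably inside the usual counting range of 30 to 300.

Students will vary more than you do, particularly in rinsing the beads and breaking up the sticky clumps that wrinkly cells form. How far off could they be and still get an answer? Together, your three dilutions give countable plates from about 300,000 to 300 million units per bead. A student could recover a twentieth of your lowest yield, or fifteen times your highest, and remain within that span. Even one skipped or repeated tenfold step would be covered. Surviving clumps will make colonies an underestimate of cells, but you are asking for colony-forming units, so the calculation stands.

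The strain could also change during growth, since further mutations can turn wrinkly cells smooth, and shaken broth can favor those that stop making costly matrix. How quickly that happens cannot be worked out from your protocol, but limited experimental evidence suggests that a sizable minority of colonies can be smooth after just an overnight culture and a day with beads. The share may differ with your stock, and a glance at the pilot plates will show it. Would it alter which dilutions you need? Your students count every colony, so a smooth one contributes to the total exactly as a wrinkly one does. The pilot also passes through the same growth steps, which means that any effect of variants on attachment or recovery is already contained in those counts of 70 to 180.

Clean uninoculated controls argue against contamination, and agreement among eighteen beads over three days, with the class's own stock, media and equipment, gives good reason to expect similar totals in the practical. Spares will cover the occasional dropped bead or muddled series.

Yes, with those results you can order six plates per bead, for duplicates at 1:1,000, 1:10,000 and 1:100,000, plus your controls and spares.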